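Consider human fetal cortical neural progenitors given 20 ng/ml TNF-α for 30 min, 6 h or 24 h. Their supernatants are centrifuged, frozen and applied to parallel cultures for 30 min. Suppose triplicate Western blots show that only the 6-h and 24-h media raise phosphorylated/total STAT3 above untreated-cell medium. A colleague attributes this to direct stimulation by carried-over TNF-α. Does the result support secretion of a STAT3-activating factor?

Think about what a recipient cell meets during its 30 minutes. It receives conditioned medium along with whatever TNF-α remains, since centrifugation does not remove a soluble cytokine. Your colleague is right that carry-over occurs. But the cell given 30-minute medium meets nearly the full 20 ng/ml, after the same spinning and freezing and for the same exposure, and its STAT3 does not respond. The 6-hour and 24-hour media should contain no more of the added TNF-α, and probably less. For carry-over alone to explain the pattern, it would have to become more potent as it was consumed.

The donor cell's experience fits the timing much better. TNF-α activates NF-κB within minutes, but making and exporting cytokines takes hours. A recipient exposed to an accumulated cytokine such as LIF or IL-6 can then phosphorylate STAT3 within minutes.

Could donors instead be dying and leaking something active? That would require substantial damage by 6 hours, whereas TNF-α alone seldom kills so quickly when protein synthesis and NF-κB are intact. It is a much less likely explanation, and a viability check would address it.

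So yes, the result supports TNF-α-induced secretion of a soluble STAT3-activating factor that reaches effective levels between 30 minutes and 6 hours. Your 30-minute medium already serves as the carry-over control. The result does not identify the factor or exclude residual TNF-α assisting it, and neutralizing TNF-α in the collected medium would show whether the factor acts alone.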